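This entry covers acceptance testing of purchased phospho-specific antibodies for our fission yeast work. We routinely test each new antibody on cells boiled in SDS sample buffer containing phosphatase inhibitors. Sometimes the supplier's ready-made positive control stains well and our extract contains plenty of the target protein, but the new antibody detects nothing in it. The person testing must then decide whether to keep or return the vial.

Try unheated glass-bead lysis before rejecting the antibody, because boiling cells in SDS can erase a phospho-signal despite inhibitors while total protein stays visible.

1. Divide one culture, so that the biology matches.
2. Boil half as usual, and bead-beat half in cold Triton buffer with inhibitors. Load the latter unheated, since heat might matter.
3. Compare phospho-to-total ratios on one gel. A specific band unique to bead lysis implicates preparation.
4. Only then consider enrichment, which could inherit the loss.

Evidence covers just one budding yeast site, so keep boiling wherever it performs equally well.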